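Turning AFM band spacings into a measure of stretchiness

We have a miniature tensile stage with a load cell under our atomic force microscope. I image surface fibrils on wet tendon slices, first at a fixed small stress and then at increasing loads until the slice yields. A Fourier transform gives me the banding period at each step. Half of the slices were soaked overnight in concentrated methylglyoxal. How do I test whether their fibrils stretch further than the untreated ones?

Best answer: Begin by comparing the two groups' periods in your first images, D₀, under the same scanner calibration. Methylglyoxal can take 1–2 nm off that spacing, which rivals a native fibril's entire extension to yield. Percentage change from each slice's own baseline would then mix up starting shorter with ending longer, whichever instrument measured it. That size is based on sparse high-dose evidence, so see what your slices show.

If the gap is trivial beside control extension, use ordinary strain. If not, plot stress against the period D in nanometres and compare D at an identically defined yield point. Work out the treated-minus-control differences in Δextension = ΔD_yield − ΔD₀, each with a confidence interval, using slices as replicates and allowing for batch. Only ΔD_yield can show that treated fibrils reach a longer spacing. Keep percentages as a supplement.

For stiffness, use the steepest slope of smoothed fibril stress against D, in MPa/nm. Tissue stress divided by fibril area fraction gives that stress if the matrix bears little load and your surface fibrils are representative.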